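Antibody staining is meant to show where a protein sits in a cell. In leaves, however, ordinary fixation and detergent can wash out the actin-organising complex ARP2/3, probably because the fixative anchors it poorly, so that it looks scarce or absent. In general, a preparation that clears away unwanted material can also remove whatever is weakly attached.

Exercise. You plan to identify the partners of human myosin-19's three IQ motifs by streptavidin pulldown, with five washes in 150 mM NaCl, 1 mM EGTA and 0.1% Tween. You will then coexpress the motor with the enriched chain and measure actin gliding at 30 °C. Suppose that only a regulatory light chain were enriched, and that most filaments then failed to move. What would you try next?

Solution. The motor's recipe came from what remained after washing, and washing favours partners that leave slowly. The five washes correspond to the detergent treatment, and a loosely bound light chain to ARP2/3. The motor may therefore have empty sites, although it would be easy to dismiss it as misfolded.

For myosin-19 the overlooked chain is calmodulin. An EGTA pulldown reveals the tight regulatory chain and probably loses calmodulin, which appears to occupy two of the three sites when the motor works in EGTA. Extra crosslinking rescues the leaf stain, but a motor has to move, so here you replace what was lost.

Repeat the pulldown in 1 mM calcium beside 1 mM EGTA, with a control lacking the motifs. Calcium happens to improve calmodulin recovery with this myosin. Then titrate both chains into calcium-free gliding assays, singly and together, using 0–10 µM calmodulin. Expect a few micromolar calmodulin to raise the speed, and extra regulatory chain to reduce that gain, probably by competition. Provide the regulatory chain only through coexpression, and keep saturating calmodulin in the assay buffers.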